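A chickpea treated with the hormone cytokinin can grow root swellings that are pink inside yet hold no symbiotic bacteria. Pink normally signals an infected nodule, so counting by colour exaggerates infection. Stained sections are needed to tell the two apart.

In embryonic rats, the surface markers used to purify spinal glial progenitors collect mostly neurons when applied to dorsal forebrain. The sort looks excellent until a neuronal stain is added. Both identifiers lose their exclusivity in a new setting, and it takes unrelated evidence to show it.

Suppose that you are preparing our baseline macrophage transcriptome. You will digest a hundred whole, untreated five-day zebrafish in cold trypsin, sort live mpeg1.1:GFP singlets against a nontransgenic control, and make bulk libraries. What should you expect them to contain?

GFP is the sole credential here, like the colour or the surface profile. Metaphocytes, dendritic-like cells, NK-like cells and neutrophils also express mpeg1.1, so expect their transcripts alongside those of macrophages, despite autofluorescence gating. The rat neurons can be removed by a week in culture, but that would compromise a fresh baseline. Try a second label, which needs validating in our fish.

1. Cross in red mfap4 and, if possible, a third colour to exclude neutrophils.
2. Compare double-positive, GFP-only and total green cells by qPCR. In double positives, epcam, flt3, eomesa and mpx should fall.
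3. Count residual contaminants by in situ hybridization, watching dendritic-like cells especially.
4. If the gate validates, keep it for every replicate. Otherwise, label the libraries "mpeg1.1-positive cells".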